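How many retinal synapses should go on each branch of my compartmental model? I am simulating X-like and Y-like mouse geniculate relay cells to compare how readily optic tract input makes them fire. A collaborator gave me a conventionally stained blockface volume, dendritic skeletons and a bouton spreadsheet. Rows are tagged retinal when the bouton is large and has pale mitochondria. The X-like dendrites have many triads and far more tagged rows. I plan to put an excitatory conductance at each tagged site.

Verify the tags before assigning conductances. Interneurons make dendritic terminals, called F2 boutons, that overlap retinal boutons in volume and can have pale or ambiguous mitochondria. Each one tagged retinal would turn an inhibitory contact into an excitatory one in your model. Because F2 boutons take part in triads, this could exaggerate the very difference you are studying. Flattened vesicles and symmetric synapses may be too poorly resolved to warn you.

1. Rescore mitochondria through consecutive sections as pale, dark, ambiguous or absent. Drop the size requirement, which loses small retinal boutons. Retain boutons without mitochondria in the total and look at their parent axons.
2. Spend most of your effort viewing the full surface of every pale or ambiguous bouton. Any that both receives and makes synapses is F2.
3. Follow the rest back. A parent dendrite with presynaptic sites indicates an interneuron, while an axon with pale mitochondria throughout supports retinal origin. Anything cut off or unclear stays unresolved.
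4. For each dendrite type and branch order, calculate R/N to (R+U)/N, where R passed, U are unresolved and N is all boutons. This putative retinal range excludes sampling error. Record how many pale boutons were F2.
5. Look again at the triads. Where one tagged bouton synapses onto another, the recipient is probably F2.

Run the model once with retinal conductances at the R sites and again with the U sites added, making F2 contacts inhibitory in both. See whether your conclusion survives across those ranges.

Support for this concern comes from limited mouse material without confirming labels, and other groups' results vary. Avoid borrowing a correction factor, and have someone rate confirmed interneuron terminals blind in this volume. Until the screening is done, describe the tagged sites as putative retinal boutons that may include interneuron dendritic terminals.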